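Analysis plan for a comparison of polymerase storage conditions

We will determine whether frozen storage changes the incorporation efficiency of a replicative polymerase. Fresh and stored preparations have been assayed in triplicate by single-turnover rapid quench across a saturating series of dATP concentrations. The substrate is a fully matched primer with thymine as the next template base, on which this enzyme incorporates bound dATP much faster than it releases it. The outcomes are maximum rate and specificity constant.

Each time course will be fitted to product = A(1 − exp(−kobs·t)). The resulting rates will be fitted to kobs = kpol[dATP]/(Km + [dATP]), and efficiency will be calculated as kpol/Km. We will inspect residuals and report stored-to-fresh ratios for kpol and kpol/Km, with confidence intervals based on the replicates.

We considered whether independent binding measurements were necessary. They are needed when a slow reaction, such as mismatch extension, is assumed to reach binding equilibrium and its midpoint is presented as an affinity. In that setting, the midpoint can substantially exceed the net Kd, perhaps because another nucleotide accelerates the slow chemical step.

Our substrate is correctly paired, and incorporation outruns release. Binding therefore does not equilibrate before chemistry, and Km is already expected to differ from Kd. Both outcomes are kinetic quantities that product formation measures directly.

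The standard quench analysis will consequently be used without fluorescent labelling, blocked primers or an additional pathway. The midpoint will be labelled Km, and any storage effect will be described as a change in rate or efficiency.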